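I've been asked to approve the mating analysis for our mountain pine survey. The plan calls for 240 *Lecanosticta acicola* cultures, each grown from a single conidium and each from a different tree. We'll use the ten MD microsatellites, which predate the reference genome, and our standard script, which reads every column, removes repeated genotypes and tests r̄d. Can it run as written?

Mixed cultures would be most people's first concern, but single conidia dispose of that. I'm less easy about "reads every column", which grants each assay independence without anyone having established it. If two readings are coupled by construction, the coupling is a systematic error, and a large sample makes a test better at detecting it.

Our coupled readings would be markers on one piece of DNA. The fungus hands them on together, while the script scrambles them separately. With 240 cultures, even a modest upward push on r̄d could have us rejecting random mating wrongly.

And the mapped positions do collide. MD11 is contained in MD1, and MD6 runs into MD10, so our ten columns hold eight independent loci or fewer. I don't know how large the inflation will be, but I know its direction.

I'll ask for the script to discard one marker from each pair before it does anything else, keeping whichever scores more cleanly. It must then reassign genotypes, plot their accumulation curve to check for a plateau, and clone-correct, in that order. After that it can run `ia` with 999 permutations, followed by a second pass using the two discarded markers in place of their partners.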